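A blank spot in a lipid overlay is easily read as proof that a protein ignores that lipid. Yet coating the lipid-spotted membrane with blocking protein beforehand can erase real binding, possibly because the bulky blocker covers the small lipid heads. Adding blocker and test protein together improves detection.

A faint blot can deceive similarly. The antibody WUE-4 responds weakly to the lipid carrier ApoE when it bears sialic acid sugars, which may obscure its site. Sugar-rich samples seem to hold less protein until an enzyme trims the sugars off.

In each assay, signal depends on the condition of the target when the probe arrives.

**Worked case**

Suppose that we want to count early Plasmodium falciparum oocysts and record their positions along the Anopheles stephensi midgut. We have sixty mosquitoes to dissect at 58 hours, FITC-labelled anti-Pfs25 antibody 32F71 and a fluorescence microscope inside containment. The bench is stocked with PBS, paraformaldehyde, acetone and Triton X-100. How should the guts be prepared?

The count rests on one recognition site, so any step that changes it will turn parasites into apparent absences. Pfs25 corresponds to the lipid or ApoE, and habitual fixation to the blocker or sugars. The resulting error would be too few oocysts, perhaps none.

Which preparation is harmful has to be learned for each antibody. Clone 32F71 apparently fails on paraformaldehyde-fixed ookinetes, probably through a change in its site's shape, and fixed oocysts cannot be assumed to fare better. Uninfected controls would give no warning. No equivalent of the sugar-trimming enzyme is established, and acetone-fixed smears, though they stain, lose the positions.

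Therefore stain intact, unfixed guts in PBS without detergent. Titrate the antibody, starting with 30 minutes at room temperature. Wash, mount in a known orientation and image promptly, looking for round, green-rimmed bodies on the gut's outer surface.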